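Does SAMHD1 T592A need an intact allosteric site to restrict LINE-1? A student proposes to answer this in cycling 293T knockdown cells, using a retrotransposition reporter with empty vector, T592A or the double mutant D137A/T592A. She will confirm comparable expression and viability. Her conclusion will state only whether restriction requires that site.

Her claim concerns the site alone. Overexpressed D137A partially lowers dNTPs in such cells, so claims about depletion need D207N as the null, plus a local dATP check because labs' findings conflict. Her reasoning makes no assumption about pools.

Reporter-positive cells arise through retrotransposition. Restriction therefore equals 1 − (positive fraction with the construct ÷ positive fraction with vector). Her two proteins differ only at the allosteric site, so losing restriction at equal expression shows that the site is needed. She should run the comparison as proposed.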